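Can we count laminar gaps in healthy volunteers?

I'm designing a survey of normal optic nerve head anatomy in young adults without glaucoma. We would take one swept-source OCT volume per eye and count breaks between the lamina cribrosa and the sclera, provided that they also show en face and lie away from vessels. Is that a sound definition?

It needs a polarization check. In glaucomatous eyes, conventional 1 µm swept-source OCT can show false breaks that meet your definition, because the detector misses some returning light. That isn't established for healthy eyes, but don't assume they are exempt.

Start by rescanning candidates with polarization-diversity OCT, keeping the two reference powers matched. Pinpoint the break in |E1 + E2|², then check whether it remains in the polarization-independent |E1|² + |E2|². Count those that remain, and tabulate unchecked breaks separately as suspected, noting that birefringence artifact was not excluded.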